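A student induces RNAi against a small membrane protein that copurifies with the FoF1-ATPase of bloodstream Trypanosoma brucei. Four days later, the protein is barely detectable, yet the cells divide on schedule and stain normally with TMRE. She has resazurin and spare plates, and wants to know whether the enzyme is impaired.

Continued growth leaves partial loss possible, because this enzyme has ample reserve.

**Which inhibitor should she titrate?** She should choose carboxyatractyloside, which blocks the ADP/ATP carrier supplying the enzyme, and calculate EC50(uninduced)/EC50(induced).

**Why not oligomycin?** Although it hits the enzyme directly, even severe depletion may only halve its EC50. Restricting ATP delivery can lower the EC50 tenfold or more.

**How does she check the result?** Evidence is limited, so she should test both drugs on parental cells and a known subunit knockdown, then confirm with native gels and a carrier blot.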